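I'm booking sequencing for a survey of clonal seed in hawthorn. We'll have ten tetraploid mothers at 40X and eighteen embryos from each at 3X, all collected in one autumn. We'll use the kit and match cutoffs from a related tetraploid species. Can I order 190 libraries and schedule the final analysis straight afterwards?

Your count assumes that one species' pass mark will recognise positives in another. If some true cases score unusually low, they'll vanish as a group. Imaging settings from cultured mast cells can similarly miss a class that, for unknown reasons, is dim in living skin. You could lose a family's clones to the outcrossed column, or need a second run to resolve them.

In apple, some genotypes mismatch their own DNA enough to mimic outcrossing despite matched ploidy, coverage and kit. That's unexplained, and only a suspicion in hawthorn, but budget for checking. Add two 3X replicates per mother, making 210 libraries, plus known clonal and sexual controls. Run them with the embryos, and allow time to plot replicates by mother and recalibrate any low group before classifying seeds.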